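Success is easily overcounted when it is scored partway along a chain of events.

Fly larvae with weak production of moulting hormone can moult once when fed extra cholesterol, probably through leftover enzyme activity. An observer who stops there records a rescue, although the animals remain small and then stall.

In nematodes lacking rskn-1, part of the gonad accumulates an activated signalling kinase, yet genetic tests indicate diminished signalling. Possibly the missing protein is needed to pass the signal on. Each favourable sign conceals a shortfall further downstream.

Consider a case from tissue culture.

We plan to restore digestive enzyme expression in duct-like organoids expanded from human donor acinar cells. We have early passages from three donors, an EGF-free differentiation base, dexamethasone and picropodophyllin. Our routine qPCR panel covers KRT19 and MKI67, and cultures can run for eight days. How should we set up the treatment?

The available measurements cover only the first part of a transition, so they could approve cultures that never finish it. Reduced ductal and proliferation markers are equivalent to the first moult or the activated kinase. A schedule chosen on them might be declared effective while yielding little enzyme.

Mouse organoids give a specific reason for caution. There, the two drugs launch redifferentiation but hamper it after day 4, for reasons still unknown. Continuous exposure reduces both routine markers while curtailing the late gain in Amylase and Cpa1. Human cells are untested, so compare base alone, continuous treatment and a pulse for each donor. For the pulse, feed 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2, and change completely to base on days 4 and 6. Select the schedule by amylase and CPA1 transcripts, sampled on days 0, 4 and 8.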